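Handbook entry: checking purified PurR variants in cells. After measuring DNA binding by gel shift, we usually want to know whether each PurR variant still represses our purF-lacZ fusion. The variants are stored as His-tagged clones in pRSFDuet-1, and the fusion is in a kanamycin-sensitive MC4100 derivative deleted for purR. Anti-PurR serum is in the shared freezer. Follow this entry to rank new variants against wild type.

A repression assay needs very little regulator, and a high-copy T7lac plasmid can exceed native amounts, under IPTG control, in cells without T7 polymerase.

1. Transform the stored clones straight into the reporter strain, because success saves about a week of subcloning.
2. Grow cultures with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. The low doses are crowded because a few micromolar may suffice.
3. Harvest at OD600 0.6 and immunoblot beside the purR-positive parent, normalizing to total protein. This is the deciding step, since the approach has little testing across proteins, vectors and strains.
4. Give each variant the dose that equalizes its band with plasmid-borne wild type, or scarcity will look like weak repression. If matching fails, compare only similarly abundant variants.
5. Assay with empty vector at every chosen dose, because uninduced clones may contain PurR and IPTG might itself affect the readout.
6. Subclone under a host-recognized promoter if bands are absent or ignore IPTG. For an off state or levels no higher than native, use a tightly regulated low-copy or chromosomal construct, since this plasmid may overshoot.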